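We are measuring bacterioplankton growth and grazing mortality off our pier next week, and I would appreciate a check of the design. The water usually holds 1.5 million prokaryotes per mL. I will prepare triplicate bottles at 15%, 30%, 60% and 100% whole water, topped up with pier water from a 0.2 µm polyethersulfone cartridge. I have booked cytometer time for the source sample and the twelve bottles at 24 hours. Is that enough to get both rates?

Counts in these bottles come from two sources: the whole water and the small cells that slip through the cartridge. Expect the filtrate to hold about a tenth of the original prokaryotes, so book time for starting counts too.

1. Budget for those cells. Starting abundance is N₀ = N × [D + (1 − D) × f], where N is the pier count, D is the whole-water proportion and f is passage. Use 0.12 for your membrane, with a range of 0.09-0.15. Your 15% bottles should then begin near 380,000 cells per mL, against a nominal 225,000. Using the nominal figure would add about 0.5 per day to their growth and nothing to the undiluted bottles, exaggerating both the intercept and the grazing slope.

2. Determine your own passage, because the default has a narrow evidence base. Run the full working volume through your cartridge, then divide the filtrate count by the pier count. Do this whenever you collect new water, as passage is hard to predict. Set the threshold to include faint cells, since these average only about 0.02 µm³ and mostly contain little nucleic acid. Never use this filtrate as a blank to subtract.

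3. Sample all twelve bottles immediately after mixing, and check that the counts roughly match the formula. Calculate each growth rate as ln(Nₜ/N₀)/t from the measured initial and final counts, with t equal to one day. Regress these rates on your original D values, which still describe grazer dilution. The intercept estimates growth, and the negative of the slope estimates grazing.

4. Incubate filtrate by itself to see how much its cells grow. It favours Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so report that dilution also alters community composition. A finer filter may reduce the carryover, but recount afterwards, because some bacteria cross even 0.1 µm membranes.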